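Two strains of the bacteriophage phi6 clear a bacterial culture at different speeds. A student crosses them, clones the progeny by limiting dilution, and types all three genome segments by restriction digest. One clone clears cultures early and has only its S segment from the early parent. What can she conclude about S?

Start from the well. Dilution distributes particles randomly, so two genotypes can land together. Both multiply and may mutate. A digest samples few sites and can lose one version through unequal amplification. The same bands can therefore come from a pure clone, a mixture or a mutant.

It follows that she must distinguish these. She should sequence every segment of the tested stock and both parents, inspecting raw traces for double peaks and listing new mutations. Then she should plaque-purify, retype and retest several subclones, crediting S only if early clearing follows it across verified clones from independent crosses.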